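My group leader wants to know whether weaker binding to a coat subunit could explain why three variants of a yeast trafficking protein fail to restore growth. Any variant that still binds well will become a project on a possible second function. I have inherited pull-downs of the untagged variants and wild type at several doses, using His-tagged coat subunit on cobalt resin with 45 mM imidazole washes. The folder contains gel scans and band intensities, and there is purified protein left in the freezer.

The expensive mistake would be to call a variant a good binder when it isn't, and send someone looking for a second function. Dividing by the coat band could do that. These washes may strip tagged coat from the resin, and a partner that binds can improve its retention. If wild type retained three times as much coat as a variant, division would inflate that variant's relative binding threefold.

First, I'll check that coat input, resin volume, washes and fraction loaded were constant. I also need coat alone, every trafficking protein alone at every dose, and independent replicates. If these are missing, I'll repeat the experiment.

Next, I'll turn intensities into pmol, using each protein's own standards on the same gel. Bound partner is the amount recovered with coat minus the amount recovered without it. Relative binding is bound variant divided by bound wild type at the matching dose. If anyone wants a per-coat figure, I'll use the fixed input.

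Then comes the deciding check. I'll plot recovered coat against dose for each variant, starting from coat alone. If recovery consistently follows dose or variant, it cannot be my loading control, and a rise with wild type alone would itself support binding. If it stays at the coat-only level within scatter, division is reasonable. I can't assume either outcome, since neither the frequency nor the mechanism of this effect is established.

I'll also calculate the comparison both ways and mark any variant whose interpretation changes. My report will show bound partner and recovered coat separately.

Before anyone starts a new project, I'll test the variants by immobilizing them through biotin, allowing that the defects may differ in size there. My numbers combine complex formation with retention, so they aren't affinities. Weak binding in both formats would make lost coat contact a plausible explanation for the growth failure, though it would not prove it.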